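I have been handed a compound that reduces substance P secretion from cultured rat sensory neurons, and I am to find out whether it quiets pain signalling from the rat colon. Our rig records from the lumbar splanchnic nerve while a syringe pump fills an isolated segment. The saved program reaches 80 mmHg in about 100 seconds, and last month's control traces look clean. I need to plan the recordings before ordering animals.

This compound can only remove firing that substance P was causing, so my stimulus must recruit that peptide first. In mouse colon, a 100-second ramp is noxious but has no detectable substance P component. Prolonged, high-pressure filling brings out a component worth about a third of the response. With our saved program, I could dismiss a working inhibitor.

I will start from the mouse settings. Atropine and nifedipine, at 10 µM each, will suppress contractions. In pilot tissue I will try 1 mL/h and adjust it until reaching 120 mmHg takes about 10 minutes, checking that the segment stays intact. A rat colon holds more fluid, so it will probably need a higher rate, which I will then fix.

Each preparation will get two reference ramps from 0 to 40 mmHg, which must give stable responses. Keeping them mild should limit early peptide release. Separate preparations will then receive vehicle, compound or an NK1 receptor antagonist, before and throughout one ramp from 0 to 120 mmHg.

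At each pressure I will calculate 100 × (firing − resting firing) / (peak increase during the second reference ramp). I will compare the curves and their areas, and confirm that compliance has not changed.

The antagonist group is essential. Aprepitant at 10 µM serves in mice, but I must check its suitability for rats. If blocking NK1 does nothing, a negative result for my compound tells me nothing either.

I will run brief ramps separately, because inhibition there too would point to transduction or excitability. To tell reduced release from receptor blockade, I can assay bath substance P with thiorphan and captopril at 10 µM each.

The evidence is thin and comes from mice, duration is not proven to be the decisive factor, and 120 mmHg is beyond physiological pressure. I will therefore run the antagonist group first.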